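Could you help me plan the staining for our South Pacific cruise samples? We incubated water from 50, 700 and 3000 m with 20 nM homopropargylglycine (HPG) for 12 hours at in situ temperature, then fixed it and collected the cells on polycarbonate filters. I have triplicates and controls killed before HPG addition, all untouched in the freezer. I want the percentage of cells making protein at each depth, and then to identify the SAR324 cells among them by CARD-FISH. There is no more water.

Most people would first embed the filters in agarose, click with standard azide and count on the membrane. With cells this faint, that would make active ones look inactive. Early embedding roughly doubles background, standard azide finds only about half as many cells as copper-chelating picolyl azide, and the membrane gives about three times the background of glass. Doubling the copper or standard azide will not rescue them.

1. Cut wedges from the unembedded sample and control filters, keeping spares for initial DAPI counts. Clicking appears not to need enzymatic permeabilisation.
2. Incubate each wedge in 300 µl of fresh copper click mixture with 5–10 µM Alexa Fluor 488 picolyl azide for 30 minutes in darkness at room temperature.
3. Wash three times in about 20 ml of ultrapure water, then dry for 10 minutes at 37 °C.
4. Only now embed in 0.1% low-melting agarose, permeabilise and hybridise, using a different colour for CARD-FISH.
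5. Lay each wedge cell-side down on a slide thinly coated with 3% gelatine, let it dry and peel it off. Expect to recover about nine cells in ten, whereas freeze transfer can lose half or more.
6. Stain with DAPI, compare with your initial counts and inspect the peeled filter. Fragments can inflate totals by 10–20%.
7. Image at least 800 DAPI-stained cells per replicate at one fixed exposure, starting near two seconds and checking saturation. Require coincident DAPI and HPG signals, with a threshold leaving under 2% of killed cells positive.
8. Report 100 × positive cells / DAPI-stained cells. Activity per cell is mean grey value × signal area / 12 hours.

The evidence comes from few replicates and does not validate the whole sequence with CARD-FISH, so first check cell and signal retention on spare wedges. Your 3000 m values may still be underestimates. If counts are very low, examine background and chemistry before inferring inactivity.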